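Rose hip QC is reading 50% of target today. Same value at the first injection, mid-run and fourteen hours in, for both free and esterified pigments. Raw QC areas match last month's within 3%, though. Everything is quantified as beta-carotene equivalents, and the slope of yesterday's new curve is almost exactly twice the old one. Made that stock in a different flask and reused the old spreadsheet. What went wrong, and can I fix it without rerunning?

Your new stock is most likely twice as concentrated as the spreadsheet thinks, probably because the flask held half the volume, such as 25 mL instead of 50 mL. That doubles the slope and halves every result calculated from it. You should be able to fix this without rerunning the samples, since the unchanged QC areas and steady readings show that the extract and instrument are behaving.

Check these in order:

1. Compare the volume marked on the flask and your recorded mass with the spreadsheet. Look for last month's volume, mass or stock concentration left in a cell or typed into a formula.

2. If those agree, retrace the dilutions and check the standards' injection volume. A skipped twofold dilution or a doubled injection would give the same slope.

3. Measure the stock's concentration today, before it degrades. Dilute it in hexane to an absorbance of about 0.2 to 0.8 and read it near 450 nm. In a 1 cm cell, 1 µg/mL beta-carotene reads about 0.26. Twice the expected concentration confirms a stock error, while the expected value points to the dilutions, injection or calculation.

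Once you've found the mismatch, enter the true standard concentrations, refit the curve and reprocess everything quantified against it. The QC should return to about 100%. Check that your samples still fall within the corrected range, because the lowest standard is now twice as high as you intended. Keep the original results with a note explaining the correction.

Don't simply double the results to make the QC pass. If you can't establish the cause, prepare a fresh stock, verify it by absorbance, and run only a new curve and the QC. Provided the QC area still matches, you can use that curve on today's sample areas, if your lab's procedures allow it.

For next time, make mass, flask volume and measured absorbance blank, required entries in the template, and flag any slope change over 10%.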